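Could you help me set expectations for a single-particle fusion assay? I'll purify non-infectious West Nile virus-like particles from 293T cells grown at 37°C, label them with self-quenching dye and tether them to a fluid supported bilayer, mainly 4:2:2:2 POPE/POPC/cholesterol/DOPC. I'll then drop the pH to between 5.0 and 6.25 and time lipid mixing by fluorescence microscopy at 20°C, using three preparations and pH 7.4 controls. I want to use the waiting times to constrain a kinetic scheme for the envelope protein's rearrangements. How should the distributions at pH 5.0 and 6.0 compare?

Protonation loosens the envelope dimers and exposes their fusion loops, after which neighbouring subunits must engage the target, trimerize and fold back. At pH 5.0, activation should be fast and nearly saturated, leaving a later step to set the pace. At pH 6.0, closer to threshold, fewer subunits are active at once, so assembling enough neighbours should take longer and succeed less often.

Working at 20°C deserves a thought, because pure POPE melts near 25°C. Mixed with POPC, DOPC and cholesterol, however, it should remain fluid, and flavivirus envelope proteins support lipid mixing at room temperature. Cooling would have to block a rearrangement or open a different route to invalidate the scheme. Slower passage through the same states is much likelier, so simply report the constants as applying at 20°C.

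The other consideration is that waiting times describe only successful particles. Acid also inactivates these proteins, and particles that would have fused slowly may never fuse. This can compress the difference between distributions, with some of the pH effect appearing as lower yield, but it is unlikely to reverse their order. Fit the fraction of tethered particles that fuse together with their delays.

I would expect shorter waits and more events at pH 5.0, with a roughly exponential distribution on a scale of seconds to tens of seconds. At pH 6.0, expect fewer events and a broader distribution shifted later, possibly with an initial rise as activation becomes partly rate-limiting. As a rough estimate, the slowing should be a few-fold or less, despite the tenfold drop in proton concentration. That pattern would support pH-dependent activation followed by a less pH-sensitive assembly or fold-back step, although the fitted step number would not directly count trimers.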